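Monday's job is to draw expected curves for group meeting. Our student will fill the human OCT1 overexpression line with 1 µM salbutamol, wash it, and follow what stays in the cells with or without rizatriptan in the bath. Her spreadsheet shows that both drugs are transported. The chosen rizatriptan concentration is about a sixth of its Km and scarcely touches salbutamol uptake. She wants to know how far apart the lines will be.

My instinct is to put the rizatriptan line just under the control, since occupancy comes to 14% and exchange might help salbutamol leave. But that number only tells me about the outside. Rizatriptan will be flowing into a tiny volume of cell water, and it could interfere with export from there. The flat uptake result doesn't settle that either.

I'll take her Vmax, multiply by 0.14 and one minute, and divide by an assumed 6 µL/mg to get a ceiling on the early internal concentration.

An added substrate can about double what OCT1 cells retain under conditions like these. So my provisional rizatriptan line goes above the control, near twofold by two minutes. That also means drawing the control at least half empty by then. I'll use dashes, because I'm borrowing from sparse evidence on another pair, and ours could do nothing or go the other way.

To find out, I'll ask her for samples at zero, 30 seconds, and 2, 5 and 10 minutes, with empty-vector controls and both drugs quantified in the lysates.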